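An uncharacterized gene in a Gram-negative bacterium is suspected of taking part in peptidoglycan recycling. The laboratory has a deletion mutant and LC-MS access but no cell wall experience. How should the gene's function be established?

Start by comparing soluble metabolites in the wild type, mutant and complemented mutant. A recycling block usually makes the missing enzyme's substrate accumulate.

1. Check predicted domains, localization and neighboring genes against known recycling genes (ampG, ampD, nagZ, ldcA, mpl, anmK, murQ, amgK and murU).
2. Grow three or four 50 mL cultures per strain to mid-log phase. Wash cold, boil each pellet in 0.5 mL of water for 15 minutes, spin and filter. Save the spent medium, because transporter mutants lose fragments into it.
3. Run high-resolution LC-MS on C18 with 0.1% formic acid, using HILIC for sugar phosphates. Look for anhydromuropeptides, free peptides, amino sugars and UDP-linked precursors, confirming identities by MS/MS. An E. coli ampD mutant is a convenient positive control. Fragments also reflect the wall they came from, so extra anhydro-tetrapeptide can mean loss of either a cytoplasmic L,D-carboxypeptidase or a periplasmic L,D-transpeptidase. Accumulating UDP-MurNAc-tetrapeptide points to the carboxypeptidase.
4. Delete ampG in your mutant and the wild type, and compare cells and medium. If the difference between strains disappears, the accumulated material very likely comes from recycling. If it persists, suspect a step before import.
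5. For an enzyme, show that purified protein converts the accumulated compound and an active-site mutant does not. Together with complementation, this establishes function.

If nothing changes, try stationary phase and deleting any paralogs. Fosfomycin hypersensitivity is a cheap additional clue in species with the AmgK/MurU pathway. For a predicted periplasmic protein, ask a cell wall laboratory to profile digested sacculi too. Normal growth is common in recycling mutants, so don't let it discourage you.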